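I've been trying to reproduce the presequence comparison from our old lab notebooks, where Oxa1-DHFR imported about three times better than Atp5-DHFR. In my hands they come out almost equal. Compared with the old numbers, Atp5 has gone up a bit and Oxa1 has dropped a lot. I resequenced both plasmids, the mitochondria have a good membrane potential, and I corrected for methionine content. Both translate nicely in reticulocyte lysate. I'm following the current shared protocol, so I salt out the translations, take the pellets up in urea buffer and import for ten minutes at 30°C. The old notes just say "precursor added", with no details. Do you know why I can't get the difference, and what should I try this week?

The salting out and urea step is my main suspect, since "precursor added" probably meant straight lysate. Unfolding DHFR helps the weak Atp5 presequence. The strong Oxa1 presequence recruits lysate factors, including the co-chaperone TOMM34, that limit aggregation and promote import. The treatment probably strips these off, so Atp5 rises, Oxa1 falls and the gap can vanish.

This week, split each translation and import it untreated and urea-treated into the same mitochondria, matching counts and final urea. Keep the untreated lysate undiluted and add it last to prewarmed, energized mitochondria, because diluted Oxa1-DHFR aggregates within minutes. Take 2, 5, 10 and 20 minute points at 30°C, dropping to 25°C if import plateaus early, which also hides differences. Include a valinomycin control and quantify protease-protected mature protein.

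If the threefold gap returns with untreated lysate, use that for both and note it in the shared protocol. Spinning diluted precursor without mitochondria will show whether Oxa1 aggregates. If they stay equal, check the old strain, growth medium and buffer, and ask when the shared protocol changed.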